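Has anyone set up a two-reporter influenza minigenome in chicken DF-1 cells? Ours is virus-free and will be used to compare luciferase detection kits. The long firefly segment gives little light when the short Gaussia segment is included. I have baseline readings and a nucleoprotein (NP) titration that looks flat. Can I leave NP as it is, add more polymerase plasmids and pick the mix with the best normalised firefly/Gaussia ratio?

A normalised ratio can improve while both reporters lose signal. Extra polymerase alone can cause exactly that, with firefly suffering most. Your flat titration only shows that NP was sufficient at the original polymerase dose, so start by scaling NP and all three subunits together.

Compare that mix with baseline, extra NP and extra polymerase, using empty vector to equalise DNA. For each, transfect the reporters singly and as a pair, in replicate. Divide every raw reading by its baseline equivalent. Then calculate R = (paired firefly / paired Gaussia) / (single firefly / single Gaussia), where values below one mean Gaussia is favoured.

Look at all four readings behind any increase in R, because weaker firefly in the single wells can produce it. Pick a mix that raises raw firefly in the paired wells, and distrust R near background.

These expectations come from HEK293T cells, and NP shortage is only a proposed explanation. Let your DF-1 pilot tell you the direction and size of the effect before you compare kits.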